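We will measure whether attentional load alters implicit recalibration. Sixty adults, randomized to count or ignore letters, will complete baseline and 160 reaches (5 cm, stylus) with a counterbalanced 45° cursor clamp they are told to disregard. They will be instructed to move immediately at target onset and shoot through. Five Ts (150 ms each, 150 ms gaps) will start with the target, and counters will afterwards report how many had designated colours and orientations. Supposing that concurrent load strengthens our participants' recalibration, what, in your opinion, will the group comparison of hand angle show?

Both groups see the same letters and the same clamp, whose error is independent of hand direction. Baseline subtraction removes individual reaching biases, and counterbalancing cancels directional biases once the signs are aligned. The remaining question is whether counting changes anything important besides attention.

Counters might wait for the letters to finish and then reach, which would remove the concurrent load. However, the stream lasts about 1.35 seconds, whereas a prompt 5 cm shooting movement should finish roughly 0.5 to 0.8 seconds after target onset. Even a dual-task delay of a few hundred milliseconds leaves the movement and its feedback inside the stream. Escaping the load would require routinely waiting about a second longer than usual, against instructions, while still holding the count in memory. That is unlikely, and it would be obvious in the reaction times.

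Reporting the count may also lengthen the interval between reaches in one group, allowing slightly more forgetting. This would not cancel, but an extra second or two should cost little of the accumulated adaptation, and it would tend to shrink the supposed advantage. It would hide only a very small effect, and equal trial pacing would remove it.

On the stated supposition, both groups should drift away from the clamped cursor, and the counting group should show the larger baseline-corrected hand angle. The curves should separate as learning accumulates, with counters higher when averaged over the clamp block. As a rough guide, the ignore group might reach 15 to 25 degrees, but the size of the gap cannot be derived from the design, and a small one could be missed with 30 people per group. Reaction times within the stream and good counting accuracy would confirm that the difference arose under concurrent load.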